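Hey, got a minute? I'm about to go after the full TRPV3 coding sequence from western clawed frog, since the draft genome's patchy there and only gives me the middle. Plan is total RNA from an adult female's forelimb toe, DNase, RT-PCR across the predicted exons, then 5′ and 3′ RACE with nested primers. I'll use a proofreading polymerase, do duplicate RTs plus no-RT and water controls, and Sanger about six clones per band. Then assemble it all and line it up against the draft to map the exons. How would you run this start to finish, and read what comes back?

Let's follow the message from the toe. It can stay trapped in tough skin or degrade, so we freeze promptly, grind thoroughly and check RNA integrity. DNase and the no-RT control cover genomic carryover. We sequence the middle RT-PCR product first, then design nested RACE primers from that verified sequence.

Reverse transcription can stop early and leave the 5′ end behind, so we favour cap-dependent RACE and the longest specific products. At the other end, oligo-dT can prime within an A-rich stretch, but that only costs us coding sequence if it happens before the stop codon. We gel-purify each band and blunt-clone it, or A-tail it for TA cloning. Six clones should readily outvote scattered polymerase errors, while recurring differences suggest alleles or splice variants.

Could a 5′ stretch absent from the draft be an amplification artefact? It could, but a chance chimera is unlikely to recur with the same junction in independent RTs and preserve the reading frame. With this patchy assembly, a missing exon is much likelier.

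So we go ahead as planned. We assemble the overlaps and look for one open reading frame, roughly 2.2 to 2.5 kb, ideally with an in-frame stop upstream of its ATG. We then amplify and sequence it in one piece using primers in both untranslated regions, confirming that the ends share a transcript, and check that the protein groups with TRPV3. Finally, we map exons by spliced alignment, expecting GT–AG introns, and record reproducible unmatched stretches as transcript sequence whose exon boundaries await genomic PCR.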